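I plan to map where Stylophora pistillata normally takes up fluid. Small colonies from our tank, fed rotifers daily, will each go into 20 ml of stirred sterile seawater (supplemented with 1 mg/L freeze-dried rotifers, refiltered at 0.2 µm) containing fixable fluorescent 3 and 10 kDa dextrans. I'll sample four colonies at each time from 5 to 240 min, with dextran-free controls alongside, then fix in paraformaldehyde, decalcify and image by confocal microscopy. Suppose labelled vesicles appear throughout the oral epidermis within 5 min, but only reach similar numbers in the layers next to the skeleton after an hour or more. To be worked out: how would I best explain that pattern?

Dextran cannot cross intact membranes, so cells form labelled vesicles only once the fluid reaches them. The oral epidermis faces seawater directly, whereas deeper layers are supplied through the mouth and gastrovascular canals, or by passage between cells. Could the rotifer supplement be inducing the uptake? It provides at most 20 µg per vessel before filtration, roughly comparable to the organic matter already dissolved in seawater, and these colonies are fed daily, so an abnormal feeding response is unlikely. The best explanation is rapid, routine fluid uptake by the epidermis, with delayed tracer access to the layers beside the skeleton. Their lag need not mean that those cells endocytose more slowly.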